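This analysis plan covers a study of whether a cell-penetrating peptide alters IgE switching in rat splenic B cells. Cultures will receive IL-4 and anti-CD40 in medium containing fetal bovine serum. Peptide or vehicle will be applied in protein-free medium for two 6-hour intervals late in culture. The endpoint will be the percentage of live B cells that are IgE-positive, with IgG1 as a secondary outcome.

Assay qualification. The dosing medium will be assessed first. Mouse splenic B cells grown in 15% fetal bovine serum switch less to IgE after two such intervals, because they lose the serum's glucocorticoid activity. Whether that effect and its correction carry over to rats is uncertain. We will therefore divide the same stimulated cells between the planned intervals and identically washed intervals with serum, omitting peptide. Consistently lower final IgE without serum will identify the assay as affected. Stable IgG1 will not count as reassurance, since the mouse loss largely spares it.

Response to a drop. We will try 100 ng/mL corticosterone in each interval, with both stimuli present, and repeat the comparison with serum. This restores switching in mouse cells without adding protein. B-27 at 2% gives full rescue in mouse cultures, but its albumin excludes it here.

Primary contrast. Wells left in serum would confound peptide with medium. We will estimate the peptide effect against vehicle wells given identical washes, serum-free intervals and, if used, steroid doses.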